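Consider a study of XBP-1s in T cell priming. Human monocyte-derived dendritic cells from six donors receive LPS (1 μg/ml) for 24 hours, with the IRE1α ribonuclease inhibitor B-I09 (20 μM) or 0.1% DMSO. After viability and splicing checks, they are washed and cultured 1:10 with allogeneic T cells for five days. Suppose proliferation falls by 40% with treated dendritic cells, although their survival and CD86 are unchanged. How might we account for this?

Your readout reflects T cell division, so anything that reaches the T cells and slows them could mimic weaker priming. The obvious candidate is carried-over B-I09. However, ordinary washing should dilute free compound by roughly a thousandfold or more, and the small volume of dendritic cells makes a poor reservoir. Retaining micromolar concentrations in the coculture is unlikely. Unchanged survival also argues against there simply being fewer stimulators.

The other question is whether the same result could arise without XBP-1s being involved. Your splicing check can show target engagement, but B-I09 also inhibits IRE1α-dependent RNA decay, and off-target effects are possible. This limits the molecular attribution without undermining the functional result.

The likeliest account is that inhibiting IRE1α during maturation leaves viable dendritic cells that are less stimulatory. Unchanged CD86 is compatible with that, since it is only one input to priming. XBP-1s supports secretory capacity and some LPS-induced cytokine production, so altered cytokine output is my first candidate, followed by altered HLA display or other costimulatory ligands. I would measure IL-1β, IL-6, IL-12, HLA-DR and CD80, try restoring whichever cytokine falls, and see whether XBP1 knockdown reproduces the effect.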